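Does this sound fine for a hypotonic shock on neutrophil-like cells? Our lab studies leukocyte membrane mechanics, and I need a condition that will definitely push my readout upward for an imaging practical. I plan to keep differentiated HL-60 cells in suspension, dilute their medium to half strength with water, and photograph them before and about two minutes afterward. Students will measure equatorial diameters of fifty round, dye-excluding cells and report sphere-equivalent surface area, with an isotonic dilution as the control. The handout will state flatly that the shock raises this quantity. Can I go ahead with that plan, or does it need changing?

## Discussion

Halving the osmolarity drives water into the cells, and two minutes should be enough for substantial swelling. An ideal osmometer would double in volume, but part of a cell is osmotically inactive, so roughly 1.4 to 1.7 times the starting volume is more realistic. That corresponds to about 12 to 19 percent more diameter and 25 to 42 percent more sphere-equivalent area.

One possible objection is that a lipid bilayer stretches only a few percent. However, neutrophil-like cells carry ample membrane in folds, which flatten as they swell. True membrane area may barely change, but the students are calculating area from diameter, and that quantity rises wherever the membrane comes from.

Regulatory volume decrease could erode the effect, but it generally takes several minutes or longer and is unlikely to cancel so large a shock by two minutes. Extensive lysis is unlikely at half strength, and dye exclusion removes damaged cells from the count. Spreading and polarization could distort diameters, but measuring round cells in suspension largely avoids both. The isotonic dilution accounts for handling and dilution of nutrients.

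As for detection, a cell about 11 micrometers across should gain one to two micrometers. With fifty cells per group, the uncertainty in the mean difference should be only a few tenths of a micrometer.

The plan can go ahead as written, and the handout can state with high confidence that the shock raises mean sphere-equivalent surface area.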